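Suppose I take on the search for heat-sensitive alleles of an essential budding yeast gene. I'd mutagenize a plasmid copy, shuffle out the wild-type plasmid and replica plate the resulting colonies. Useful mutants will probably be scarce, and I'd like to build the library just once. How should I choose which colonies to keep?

I should replicate onto 26°C, 35°C and 37°C from the outset, keeping whatever grows on the cool plate and fails on either warm one. With 37°C as my only challenge, I'd throw away anything resembling the full-length boi1 plasmid alleles that fail at 35°C yet support growth two degrees higher. My gene may or may not yield such mutants, but retesting can't bring back discarded colonies, so both warm plates belong in my first attempt. I'll then spot each candidate beside wild type at 26, 30, 35 and 37°C and choose its restrictive temperature after two days.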